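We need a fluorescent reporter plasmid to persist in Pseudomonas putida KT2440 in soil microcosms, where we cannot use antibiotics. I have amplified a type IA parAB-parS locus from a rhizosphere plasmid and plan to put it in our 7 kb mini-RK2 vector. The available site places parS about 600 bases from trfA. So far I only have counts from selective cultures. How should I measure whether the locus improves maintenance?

The short distance between parS and trfA stands out. Type IA ParB loads at parS and spreads along DNA, where it can silence genes. If it silences trfA, a working partition system could impair replication and appear useless. Terminators do not stop spreading, and spacers are unreliable because ParB can travel several kilobases. Use bound LacI to confine it.

1. Confirm that the empty vector is rapidly lost in KT2440. Mini-RK2 vectors can be too stable to reveal a benefit. If necessary, weaken the trfA promoter and repress it with RK2 KorA and KorB, without IncC.
2. Assemble a symmetric, high-affinity lac operator, a cloning site, the whole operon with its promoter and accessory genes, parS, another cloning site and a second such operator. Keep the origin, trfA, marker and reporter outside.
3. Add lacIq to the backbone. Do not skip this step, since operators need abundant repressor to act as barriers. It can decide whether most cells keep the plasmid or most lose it.
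4. Prepare four plasmids: empty and cassette-bearing, each with and without lacIq.
5. Passage three independent cultures of each without antibiotic. Omit IPTG and other lac inducers, which release LacI.
6. Plate nonselectively at 0, 20 and 40 generations. Divide plasmid-bearing colonies by total colonies, checking reporter scores against replica plating.
7. Measure copy number by qPCR to look for disturbed replication.

Judge each cassette plasmid against its matched empty vector. Stabilization seen only with lacIq suggests that spreading was hiding partition activity.

Support for this design is narrow and comes from E. coli, with blocked spreading inferred rather than observed. Both baseline loss and stabilization vary between species, so complete these controls in KT2440 before starting the microcosms.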